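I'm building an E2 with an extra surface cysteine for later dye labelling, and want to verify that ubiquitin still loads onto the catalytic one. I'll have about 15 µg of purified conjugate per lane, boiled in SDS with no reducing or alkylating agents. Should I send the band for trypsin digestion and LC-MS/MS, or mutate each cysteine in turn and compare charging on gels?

The familiar concern is that iodoacetamide can imitate a diglycine tag, but your sample will never meet it.

Your choice really depends on whether processing wipes out the direct evidence. We tend to assume that an unstable thing vanishes entirely, although an instrument may need very little of it. Spiders shelved for years in strong ethanol still provide sequenceable RNA, probably because drying slows its breakdown and fragments suffice.

For you, the useful leftover would be the catalytic peptide with diglycine attached. Presuming it gone would cost you two more constructs and give only an indirect answer.

Send the band. At this abundance, expect thioester-linked diglycine, like its serine-linked counterpart, to be identifiable after boiling and in-gel digestion, though the evidence comes from a single enzyme. Check your workflow with wild-type E2 and its active-site serine mutant, charged for 30 minutes at 37 °C and pH 7.5, with and without ATP. Allow 114.0429 Da on cysteine, serine, threonine and lysine. A blank at the added cysteine won't exclude minor loading there, because losses may be large. To pursue that possibility, denature in SDS at room temperature and consider a short digestion at pH 5.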